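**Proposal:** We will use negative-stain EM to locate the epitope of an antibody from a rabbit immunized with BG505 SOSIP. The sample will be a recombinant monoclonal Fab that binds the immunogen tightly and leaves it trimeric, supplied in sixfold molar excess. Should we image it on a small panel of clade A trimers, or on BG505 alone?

**Review:** Poor occupancy would be the common worry, but tight binding and excess Fab answer it. Relying on one target does recall a difficulty with mixtures, in which prominent binders probably conceal rarer ones. In serum mapping, the matched trimer can thus miss gp41 antibodies, which is why maps from a related trimer are added. Trimer breakup may also contribute.

Those explanations require either competing antibodies or a trimer that falls apart. You have one Fab species and an intact complex, so there is no concealed response for a panel to uncover.

Use BG505 alone. Incubate it with the Fab, remove the excess by size exclusion, and collect enough views for a three-dimensional reconstruction. Then dock a trimer model and assign the footprint.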